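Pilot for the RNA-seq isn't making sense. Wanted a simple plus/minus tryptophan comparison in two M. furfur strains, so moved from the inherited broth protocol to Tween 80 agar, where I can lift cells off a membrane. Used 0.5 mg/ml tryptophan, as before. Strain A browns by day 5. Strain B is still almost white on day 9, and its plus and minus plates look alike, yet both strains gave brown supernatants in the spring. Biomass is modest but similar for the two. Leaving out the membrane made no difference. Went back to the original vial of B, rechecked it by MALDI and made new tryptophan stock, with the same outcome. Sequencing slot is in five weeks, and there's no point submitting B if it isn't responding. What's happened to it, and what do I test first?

Probably nothing has happened to B. My best bet is the switch to Tween 80 agar, where some strains barely pigment at 0.5 mg/ml despite browning well on other media. Pigment depends on carbon and inorganic sulfur as well as nitrogen, so missing sulfate may be why, though that is unproven. It is also possible that the spring browning wasn't tryptophan dependent, unless you had a minus control then.

This week, plate both strains at 0 and 0.5 mg/ml on peptone-free mDixon (per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar). Include Tween 80 agar at 0, 0.5, 1.5 and 3 mg/ml, as more tryptophan may also help. Use equally heavy, washed inocula, since carried-over nitrogen can suppress pigment. In parallel, run the exact spring broth with and without tryptophan, including uninoculated blanks for each medium. Check on days 3, 5, 7 and 10, and view ethyl acetate extracts by TLC at 366 nm, which can reveal indoles before browning.

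If the new base or a higher dose rescues B, use it for both strains. If only the broth gives a tryptophan-dependent response, return to it and harvest by a quick spin. If nothing does, submit A with extra replicates, or keep B deliberately as a non-pigmenting comparator, since it may still respond transcriptionally.

Put membranes on triplicate pilot plates and freeze cells as colour first appears, with matched minus samples. A successful pilot could then supply your RNA. Decide by the end of week two.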